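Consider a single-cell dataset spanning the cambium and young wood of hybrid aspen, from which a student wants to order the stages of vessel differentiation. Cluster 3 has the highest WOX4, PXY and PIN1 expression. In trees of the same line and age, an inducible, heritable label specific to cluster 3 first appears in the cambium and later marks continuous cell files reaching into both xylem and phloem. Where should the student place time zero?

Time zero belongs in cluster 3. The choice needs more care when those three markers are the only support for an origin in poplar wood. A cluster named that way may be ray parenchyma, which would invert the ray lineage, and since laboratories differ in whether they find this, one would ordinarily check.

Here, however, the heritable label independently places the cells in the cambium and shows that they produce both xylem and phloem. Their identity needs no further test. The student should root there, compute pseudotime as usual and read the stages along the vessel branch.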